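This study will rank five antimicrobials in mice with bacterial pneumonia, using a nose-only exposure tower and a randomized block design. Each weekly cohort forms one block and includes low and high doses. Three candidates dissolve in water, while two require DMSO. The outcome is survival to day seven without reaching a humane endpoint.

Soluble candidates will be delivered in water, with DMSO versions serving only as bridging arms, always including the high dose. Every block will contain an infected sham for each vehicle. Using DMSO throughout would not guarantee fairness, since it may abolish high-dose protection and reverse the dose response.

Benefit will be treated survival minus matching sham survival within a block. Because evidence for the interaction is sparse, we will estimate it at each dose as DMSO benefit minus water benefit, with confidence intervals. Unless these exclude a meaningful difference, rankings will stay within vehicles.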